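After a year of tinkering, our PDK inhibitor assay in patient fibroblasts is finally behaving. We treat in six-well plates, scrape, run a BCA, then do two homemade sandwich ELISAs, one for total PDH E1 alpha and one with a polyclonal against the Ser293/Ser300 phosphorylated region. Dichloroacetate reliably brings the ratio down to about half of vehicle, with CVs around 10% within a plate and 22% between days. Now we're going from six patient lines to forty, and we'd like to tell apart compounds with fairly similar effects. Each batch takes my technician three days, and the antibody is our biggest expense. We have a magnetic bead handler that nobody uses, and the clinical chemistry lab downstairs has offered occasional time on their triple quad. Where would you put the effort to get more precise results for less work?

I would pilot targeted mass spectrometry, using the bead handler for SP3 cleanup and tryptic digestion, and the triple quad to measure phosphorylated and total E1 alpha against heavy peptide standards. That should reduce antibody cost and drift.

Ser293 and Ser300 share a tryptic peptide, so quantify both single forms (distinguished by their fragments) and the double, each against its own standard. Your polyclonal may pool them, blurring differences between compounds, because singles can rise as the double falls.

Sensitivity is the risk, so first compare vehicle and dichloroacetate lysates against your ELISA across three days. If needed, add automated phosphopeptide enrichment, or capture the peptides with your polyclonal on beads, checking with the standards that it binds all three.

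Whichever readout wins, tackle the between-day variation now. Compare compounds within the same batch for each line, normalise to its vehicle, and assay frozen lysates together with a pooled reference.

If sensitivity or instrument access disappoints, culture and lyse in 96-well plates, drop the BCA once ratios prove independent of loading, and use half-area ELISA plates.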